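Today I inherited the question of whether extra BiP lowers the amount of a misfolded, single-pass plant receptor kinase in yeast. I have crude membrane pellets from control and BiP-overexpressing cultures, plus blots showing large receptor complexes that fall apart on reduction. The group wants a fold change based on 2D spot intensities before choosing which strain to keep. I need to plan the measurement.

Above all, I must dissolve these membranes without a detergent wash, directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. A routine Triton cleanup can enlarge anchored, disulfide-linked aggregates so that they resist this mixture. Faint spots might then reflect receptor left in the tube, and I could mistakenly credit BiP.

That effect isn't established for every protein. For each strain, I'll blot equal proportions of extract and final residue, boiling the latter in reducing SDS. I'll calculate the fold change only if both recoveries are high and similar.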